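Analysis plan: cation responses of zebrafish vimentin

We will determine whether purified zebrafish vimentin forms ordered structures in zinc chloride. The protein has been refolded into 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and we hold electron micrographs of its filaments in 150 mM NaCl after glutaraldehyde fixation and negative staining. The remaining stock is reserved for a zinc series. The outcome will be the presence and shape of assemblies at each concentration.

Zinc reactions will be scored by differential interference contrast (DIC) on the slide where they assemble. Zinc can produce bundles far larger than single filaments while grids show only scraps, probably because bundles adsorb poorly or wash away.

We will mix 5 µL of 10 µM protein on glass with 5 µL of ZnCl₂ at double the final concentration, including 0.5 and 2.5 mM final. Drops will be covered, kept moist for 15 minutes at room temperature, and surveyed unwashed, starting with wide fields. Control slides will contain NaCl, no added salt, or zinc without protein. Electron microscopy will remain the readout for NaCl, whose filaments are below optical resolution.

Confocal imaging with one part FITC-labelled vimentin to four parts unlabelled will establish whether fibres contain protein. Parallel zinc reactions will be negatively stained or spun at 100,000 × g for 30 minutes. Abundant pellet protein on a gel alongside sparse grids will suggest that the grids miss the product.

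Bundling is best documented for hamster vimentin, so the titration must establish whether the fish protein shares it.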